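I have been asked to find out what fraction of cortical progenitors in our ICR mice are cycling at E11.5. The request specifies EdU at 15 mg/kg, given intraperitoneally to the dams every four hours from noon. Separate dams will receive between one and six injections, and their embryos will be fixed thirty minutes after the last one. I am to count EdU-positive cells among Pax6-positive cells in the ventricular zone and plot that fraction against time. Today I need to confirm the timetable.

Six injections at this age make me pause. When the offspring have to be born and reared, this schedule across E11.5–E12.5 can cost nearly every pup through stillbirth or abandonment. For an adult endpoint I would drop to four injections six hours apart and measure coverage afterward.

However, my last embryos will be fixed at 08:30 the next morning, about a week before they would be born. No dam has to deliver or nurse, so perinatal loss places no limit on this timetable. What matters here is keeping the gaps short enough that cells are unlikely to pass through S phase unlabeled. Wider spacing would cost me time points and gain me nothing in pup survival.

I will therefore inject as requested, at 12:00, 16:00, 20:00, midnight, 04:00 and 08:00. For each dam, I will divide the number of cells positive for both EdU and Pax6 by all Pax6-positive cells, and read the cycling fraction from the plateau if the curve reaches one. EdU can still harm tissue, so I will compare pyknotic nuclei with those in uninjected embryos.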